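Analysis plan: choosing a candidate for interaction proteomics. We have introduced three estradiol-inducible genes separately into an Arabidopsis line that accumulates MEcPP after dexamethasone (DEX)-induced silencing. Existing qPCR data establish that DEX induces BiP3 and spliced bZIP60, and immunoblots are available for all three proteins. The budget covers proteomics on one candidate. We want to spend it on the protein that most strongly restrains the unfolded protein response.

Marker Ct values from doubly induced seedlings arise from three influences: MEcPP stress, the induced protein and estradiol itself. Estradiol can reduce these markers in plants lacking any XVE construct, without altering silencing or MEcPP. Selecting on the fall within each line could therefore send an inactive protein to proteomics.

**Allocation.** The first run will include the parental silencing line and every candidate line, each given DEX plus estradiol's vehicle and DEX plus estradiol. The parental groups take precedence over unstressed baselines. An empty-vector line in the silencing background may replace the parent, and would also account for XVE activation.

**Treatment.** All groups will be grown together, with biological replicates and matched doses and timing. Estradiol will follow germination, to avoid stunting, at the lowest dose and shortest exposure giving reliable protein induction.

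**Quality checks.** We will confirm comparable silencing in all groups. We will also compare each candidate with the parent without estradiol, looking for leaky expression or insertion effects.

**Estimation.** Each replicate will be scored as y = Ct(reference) − Ct(marker). Let y1 and y2 be the parental means without and with estradiol, and y3 and y4 the corresponding candidate means. Estradiol's effect is y2 − y1, and the candidate's log2 effect is (y4 − y3) − (y2 − y1). For each candidate and marker, we will test the genotype × estradiol interaction by two-way ANOVA and report its confidence interval.

**Decision.** The candidate with the strongest well-supported negative interaction will advance. A fall that merely matches the parent's will not qualify. If estradiol almost eliminates the parental response, or long exposure proves necessary, selection will instead rest on independent constitutive overexpression lines compared with the parent.

**Limits.** Evidence for the suppression is narrow, and its mechanism and dose dependence are unknown, so we will rely on our own parental estimate. Induction over baseline and effects without stress require vehicle-only and estradiol-only groups, which we will add if space remains.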